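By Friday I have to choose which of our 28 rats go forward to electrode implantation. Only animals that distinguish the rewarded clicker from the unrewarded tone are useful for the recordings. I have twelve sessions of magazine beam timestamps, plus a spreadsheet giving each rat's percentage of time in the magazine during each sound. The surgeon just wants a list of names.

That spreadsheet could cost us good animals, because some learners visit more often or sooner without staying longer. I will extract entries, percentage time and reversed latency (cue length minus first-entry latency) per trial. For each rat separately, I will pool cues and sessions, z-score the three columns and take the first principal component, oriented toward approach. My list will show the cue difference on that score beside all three raw measures. The score is lightly validated and can reflect drift, so I will check individual curves and exclude a rat only when nothing shows discrimination.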